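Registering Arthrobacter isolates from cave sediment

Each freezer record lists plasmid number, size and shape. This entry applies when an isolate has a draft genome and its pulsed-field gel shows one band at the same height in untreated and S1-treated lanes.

1. Blot both lanes, wells included, with a unique probe for each candidate replicon. A circle can remain in the untreated well and join another plasmid's band after S1. Its probe exposes this by shifting from well to band.
2. Cut each replicon once, far from any suspected ends, because some circles also migrate untreated. Circles give one full-length fragment, and linear plasmids give two shorter ones.
3. Record "at least one plasmid" until these checks validate the assembly, because bands alone provide only a minimum count.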